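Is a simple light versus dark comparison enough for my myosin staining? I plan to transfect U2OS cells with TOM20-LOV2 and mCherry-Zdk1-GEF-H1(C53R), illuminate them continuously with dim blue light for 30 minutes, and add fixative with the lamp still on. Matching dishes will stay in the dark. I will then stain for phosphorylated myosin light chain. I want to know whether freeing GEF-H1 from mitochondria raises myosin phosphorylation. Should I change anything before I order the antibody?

Best answer: Your comparison is fine, and so are your plasmids.

This pair needs extra care when a conclusion depends on GEF-H1 going back to mitochondria after the light goes off. Anecdotally, plain TOM20-LOV2 takes it back poorly, and even the redesigned moxBFP anchor succeeds in only about half of transiently transfected U2OS cells after long illumination. Someone studying recovery would have to confirm the return cell by cell. You are fixing with the lamp on, so your result depends only on release, which the plain anchor provides.

Here is how I would run it.

1. Plate and transfect all dishes together. Shield them from room light and handle them under red light, so that the controls stay unstimulated.
2. Confirm release in a spare live dish. Image mCherry by epifluorescence and measure a patch of cytosol away from the nucleus and dense mitochondria. The signal there should rise under blue light.
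3. Illuminate the experimental dishes for your 30 minutes. About 3 μW at about 427 nm is a starting point for gradual release on a microscope. Make sure that the cells you will analyze lie within the lit area.
4. Fix the lit dishes under blue light and the controls under red light, using the same fixative and timing.
5. Include lit and dark dishes without the GEF-H1 construct, to check for an effect of illumination itself.
6. Stain everything together, and image with identical settings in a channel well separated from mCherry.
7. Measure background-subtracted phosphomyosin intensity per cell, using the same range of mCherry expression in both groups.
8. Repeat with independent transfections, and treat those as your replicates.

If staining rises with light in the GEF-H1 cells beyond any change in the illumination controls, you can attribute the increase to release. Keep your anchor and order the antibody.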